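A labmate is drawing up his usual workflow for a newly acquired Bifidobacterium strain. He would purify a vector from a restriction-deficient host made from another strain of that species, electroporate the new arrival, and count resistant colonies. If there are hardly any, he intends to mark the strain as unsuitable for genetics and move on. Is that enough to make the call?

He could end up discarding a workable strain because of where he made his DNA. Plasmid from a same-species relative can transform worse than unmethylated plasmid, as it does in B. longum DSM 20219. He should use the new strain's own restriction-deficient derivative if one exists, and otherwise begin with unmethylated E. coli plasmid. Before adopting his usual host, he should compare it with dam⁻ dcm⁻ and ordinary E. coli in triplicate, using one cell batch, equal gel-checked DNA and a no-DNA control. He should then keep the clear winner, or the easiest source if they tie.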